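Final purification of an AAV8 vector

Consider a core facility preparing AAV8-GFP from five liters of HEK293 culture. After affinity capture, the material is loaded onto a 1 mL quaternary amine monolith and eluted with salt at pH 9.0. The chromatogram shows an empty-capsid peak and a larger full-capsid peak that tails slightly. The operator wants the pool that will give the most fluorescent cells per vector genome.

Most operators would begin by discarding the tail. This accomplishes little when magnesium is absent, because full capsids displaying their VP1 N-terminus lie largely within the main peak. CsCl cannot remove them either. Instead, change the selectivity by including 10 mM MgCl₂ throughout equilibration, washing, and elution, and reject the distinct late peak that emerges. The familiar stabilizing dose of 2 mM has not been verified for this separation in AAV8. Removing a tenth of the genomes improves potency by about a tenth at most, and the benefit remains uncertain, so confirm it with dose-matched transductions.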